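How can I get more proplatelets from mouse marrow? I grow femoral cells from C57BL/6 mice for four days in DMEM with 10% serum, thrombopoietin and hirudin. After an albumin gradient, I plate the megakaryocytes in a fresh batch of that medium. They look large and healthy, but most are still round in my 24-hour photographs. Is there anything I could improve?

Proplatelets form almost exclusively in G1, and removing serum appears to hold mature megakaryocytes in that phase. Fresh growth medium therefore tends to lower your yield.

Keep your four days in serum, because the cells need repeated endomitotic cycles to mature. Immediately after the gradient, however, wash them gently without serum and resuspend them in warm, serum-free DMEM. You can leave out hirudin at this point. Marrow cells usually need it in serum, but starvation works without it. Whether thrombopoietin still helps is unsettled, so keep it equal across wells.

Photograph hourly for 24 hours and calculate 100 × proplatelet-bearing megakaryocytes / all megakaryocytes. Confirm that the extensions are beaded and rich in tubulin. Record viability and absolute counts too, since losing round cells can look like an improvement.

The supporting evidence comes from one laboratory, and results elsewhere are mixed. Split at least three independent preparations between your current medium and serum-free DMEM before committing. Keep serum wells for any morphology work, as starved cells make smaller, more numerous tips.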